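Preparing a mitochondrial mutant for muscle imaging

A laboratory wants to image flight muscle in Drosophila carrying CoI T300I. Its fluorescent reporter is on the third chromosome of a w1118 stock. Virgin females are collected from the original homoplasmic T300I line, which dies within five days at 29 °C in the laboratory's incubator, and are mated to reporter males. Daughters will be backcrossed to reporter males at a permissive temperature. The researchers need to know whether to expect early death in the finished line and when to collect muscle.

Expect the usual early death, and plan to collect muscle during the first few days at 29 °C.

The choice of stock becomes a problem when T300I is made afresh in different mtDNA. Lethality requires the otherwise harmless leucine at CoIII residue 109, whereas most stocks carry a proline that rescues the mutant. A remake therefore needs a donor matched to the original mitochondrial haplotype.

Here the mothers come from the original mutant line. They transmit their entire mtDNA, with T300I and leucine 109 together. The reporter fathers contribute nuclear genes, so their CoIII residue is irrelevant. There is no reason to survey donors or map a modifier.

Proceed with an ordinary backcross. In each generation, select daughters carrying the reporter and mate them to reporter males. Treat females of the unmutated parental line in the same way to obtain controls. Confirm the finished genotypes as usual, then shift age-matched adults to 29 °C. Use a small survival run to set the collection days, and dissect mutants and controls together while the mutants are still alive.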